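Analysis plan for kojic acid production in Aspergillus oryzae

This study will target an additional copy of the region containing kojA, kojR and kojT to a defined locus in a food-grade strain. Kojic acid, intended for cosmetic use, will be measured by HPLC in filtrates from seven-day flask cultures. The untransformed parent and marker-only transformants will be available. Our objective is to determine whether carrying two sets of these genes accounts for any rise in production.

The primary comparison will be between two-copy transformants and transformants with a single, relocated set of genes. Comparison with the parent or marker-only strain would mix an increase in copies with a change of chromosomal neighborhood. In antibiotic-producing bacteria, a moved cluster can yield as much alone as it does alongside the native one. Laboratories have reached different answers on this, and we will determine directly what happens in our fungus.

1. We will amplify the region from the study's parent and sequence it, so that the added and native versions are the same.
2. We will remove that entire region from its native locus, including the regulator and transporter, and confirm that kojic acid production ceases.
3. We will target the construct to the same locus in the deletion strain (group R) and the parent (group D). Transformants with only the marker at that locus will form group E.
4. Eligibility will depend on junction PCR and qPCR, completed before titers are seen. Transformants with misplaced or surplus copies will be excluded.
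5. Several independent transformants per group will be cultured together with the parent. Replicate flasks will be averaged within each transformant, and every eligible transformant will be plotted.
6. We will estimate D − R, the benefit of retaining the native genes, and R − E, the benefit of the relocated construct, each with a confidence interval.

The interpretation is fixed in advance. Where R and D are alike and both exceed E, we will state that one relocated set is enough, without naming position as the cause unless sequence differences and residual native genes are excluded. Where R falls between E and D, we will state that relocation and dosage both seem to play a part. Where R equals E and D exceeds them, we will conclude that dosage accounts for the rise.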